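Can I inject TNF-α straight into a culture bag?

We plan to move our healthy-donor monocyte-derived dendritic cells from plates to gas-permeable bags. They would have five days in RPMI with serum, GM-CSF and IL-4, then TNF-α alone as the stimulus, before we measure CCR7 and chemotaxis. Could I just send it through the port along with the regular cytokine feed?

Exchange the medium first. Your regular feed contains IL-4, and in a bag just as in a plate, IL-4 during TNF-α maturation takes away half or more of surface CCR7 and weakens migration and T cell stimulation.

On day five, drain the cells into a centrifuge tube or transfer pack, spin them down and discard the supernatant, preferably with an RPMI wash to limit carryover. Then return them to a bag for 48 hours in fresh RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, leaving out IL-4.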